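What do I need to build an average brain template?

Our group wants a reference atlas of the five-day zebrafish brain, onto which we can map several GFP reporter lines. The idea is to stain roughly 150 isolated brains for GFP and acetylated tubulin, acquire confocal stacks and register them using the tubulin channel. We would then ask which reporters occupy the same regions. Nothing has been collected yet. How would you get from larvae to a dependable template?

Best answer: Registration needs plenty of undamaged brains, and removing 150 by hand is slow, so settle the preparation first. Acid-fixed larvae can release their brains after a short enzyme treatment.

Take about ten spares, anesthetize them and fix overnight at 4°C in 2% trichloroacetic acid in PBST (phosphate-buffered saline with 1% Triton X-100). Wash, then rock in 1 mg/mL collagenase in plain buffered saline for 10–20 minutes. Wash repeatedly in PBST once they start to break apart, or at 20 minutes, and swirl gently to free the brains.

Count the intact ones, since the yield isn't established. Stain them beside a few siblings dissected in your usual fixative. Both of your markers work at four days, so what you need to see is whether five-day shape and tracts are good enough to align.

If only the dissected brains keep those landmarks, build the atlas from dissections. If recovery, shape and signal are adequate, digest the full collection, register the intact brains, average their tubulin channels and apply the same transforms to GFP.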